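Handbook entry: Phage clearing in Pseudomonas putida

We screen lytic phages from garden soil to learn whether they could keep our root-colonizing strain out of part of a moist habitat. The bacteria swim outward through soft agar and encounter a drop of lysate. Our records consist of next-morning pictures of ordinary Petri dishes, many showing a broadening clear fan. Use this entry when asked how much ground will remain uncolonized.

A fan may be temporary. Attractant remains where cells have died, and it steers the surviving flanks toward each other. They can reunite around a narrow traveling infection, but a small dish ends too soon to show it. Evidence comes from only a few phage-host pairs, so check each isolate.

1. Subculture from the leading edge until migration speed stops changing, because faster mutants deform fronts.
2. Pour 24-cm plates with 0.2–0.3% agar and start near a corner. This extra distance matters most. Stiffer agar can disrupt migration and phage transport.
3. Place phage about 2 cm ahead, using a dilution series across plates. Establishment may take a few particles or thousands.
4. Overlay mineral oil to limit evaporation, and image for about 48 hours.
5. Subtract successive images, since later lysis obscures the front's path. Record a steady state only when the gap at the front plateaus and infection speed equals front speed.
6. For predictions, use reaction-diffusion-advection equations with separate nutrient R and attractant a. Merging them produces misleading straight edges.
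7. Divide infection into L ≈ 1/CV² sequential stages, where CV is the latent period's coefficient of variation. One exponential stage misses closure.
8. Use lysis rate ηf and burst size 1+βf, with f = R/(R+K) and K the growth half-saturation constant. Otherwise clearing spreads too fast in depleted agar.
9. Let infected cells consume and swim without dividing, since they carry the phage forward. Use drift χ∇ln[(1+a/a₋)/(1+a/a₊)], where a₋ and a₊ are the sensing limits.
10. Smoothly disable phage reactions below one virion per grid cell to prevent spurious infections.
11. Fit χ and bacterial diffusion to front speed. Check successive outlines, then predict another layout without refitting, because collision geometry can end transport.

Limit conclusions to days on uniform agar. They do not cover real soil, evolving resistance or temperate phage.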